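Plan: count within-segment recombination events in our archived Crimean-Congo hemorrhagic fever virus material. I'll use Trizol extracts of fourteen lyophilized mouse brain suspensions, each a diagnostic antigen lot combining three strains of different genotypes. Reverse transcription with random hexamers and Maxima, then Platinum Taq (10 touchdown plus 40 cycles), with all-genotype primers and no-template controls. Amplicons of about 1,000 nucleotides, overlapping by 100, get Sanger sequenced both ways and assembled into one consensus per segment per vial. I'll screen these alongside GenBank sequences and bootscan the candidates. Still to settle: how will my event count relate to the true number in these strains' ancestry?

Let's begin with what tiled Sanger sequencing was built for: a sample dominated by one genome. We can join amplicons because they all come from that genome, and bootscanning then treats a change in closest relative along the sequence as ancestral recombination. Each of our vials contains three genotypes, so that assumption fails.

Now we follow two neighbouring amplicons. Even all-genotype primers bind the strains with different efficiencies, and over fifty cycles one pair may favour strain A while the next favours B. A 10% advantage per cycle gives roughly seventeenfold enrichment over thirty exponential cycles, enough for a clean-looking trace. We then assemble an A-to-B mosaic that never existed, and bootscanning can support it strongly. The 100-base overlaps may disagree, but consensus calling can bury those conflicts. Where strains amplify evenly, we get double peaks and unreliable calls. To escape this, one strain would have to dominate every amplicon, which is unlikely across fourteen deliberate mixtures.

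We can also create chimeras within amplicons, through template switching during reverse transcription or incomplete PCR products priming on another strain. Fragmented archival RNA and heavy cycling favour this. It is probably secondary, since any one chimera must become abundant to appear in a Sanger trace. Our no-template controls will stay clean in both cases.

So our count will most likely exceed the true number, with false breakpoints clustering near amplicon junctions. We could also miss real events in strains that amplify poorly, so no simple correction will work. We should sequence archived single-strain material if it exists. Otherwise we need strain-resolved sequences, using genotype-specific amplification or molecularly barcoded long reads, and should confirm each breakpoint within independently generated molecules spanning it. The per-vial consensuses should not be counted or deposited as strain genomes.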